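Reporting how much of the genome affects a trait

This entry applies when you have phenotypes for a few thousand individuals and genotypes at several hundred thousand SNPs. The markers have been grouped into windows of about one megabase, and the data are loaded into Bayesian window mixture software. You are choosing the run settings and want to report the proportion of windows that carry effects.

A quick run on everything may wrongly implicate almost the whole genome. Surplus markers probably fit noise under a common variance, and matching chains offer no protection. Switching to per-window variances merely returns roughly your initial guess.

To avoid both faults, thin evenly to around 50,000 SNPs and estimate the proportion under one common variance. Then enter that estimate as a constant in the complete analysis.

Distrust pilot values that approach one or track their starts, since small samples can still fail. Validation is limited, so test the settings on simulated traits with a known proportion.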